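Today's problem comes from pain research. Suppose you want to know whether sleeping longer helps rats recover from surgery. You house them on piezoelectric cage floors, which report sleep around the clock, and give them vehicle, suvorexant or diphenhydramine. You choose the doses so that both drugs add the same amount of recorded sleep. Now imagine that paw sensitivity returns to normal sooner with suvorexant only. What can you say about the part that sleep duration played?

You can say little yet, because you don't know that the rats slept equally long. The floor infers sleep from stillness and regular breathing. A rat lying awake under a sedating antihistamine can supply both, so the error can be larger for one drug than for the other. Subtracting vehicle won't remove an error that the drug creates, and adding rats only makes the wrong answer more precise.

Write this down. If S is the true sleep fraction, measured sleep equals sensitivity × S + (1 − specificity) × (1 − S). For an animal awake twelve hours a day, losing eight percentage points of specificity invents about an hour of sleep. That could be your whole drug effect.

The first step matters most. Record EEG and EMG in a subset, alongside the floor signal, under vehicle and both drugs, at your actual doses and dosing time. If each rat gets every treatment, balance the order and allow washout.

Second, score wake, NREM and REM hourly, and summarize light and dark separately. Extra piezo sleep in the dark hints at sedation, although a normal daily profile doesn't clear a drug.

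Third, subtract EEG sleep from piezo sleep for each treatment and phase. That is the bias. The true gain is the piezo gain minus (drug bias − vehicle bias).

Fourth, compare the drugs directly on EEG total and NREM sleep. The confidence intervals must exclude differences that are substantial relative to the gain. If they don't, adjust the doses using EEG.

Until then, longer sleep, altered sleep architecture and a direct action on pain all remain possible. With a confirmed match, you may argue that duration alone is insufficient, though depth could still differ. The evidence for this bias is limited and comes from doxepin in mice, so let your own recordings tell you its size in rats.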